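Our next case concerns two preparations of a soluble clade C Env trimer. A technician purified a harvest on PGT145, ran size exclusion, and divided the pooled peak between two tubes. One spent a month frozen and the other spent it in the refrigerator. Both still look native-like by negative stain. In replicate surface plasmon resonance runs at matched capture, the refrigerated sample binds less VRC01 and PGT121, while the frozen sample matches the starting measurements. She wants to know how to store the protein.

She should freeze it. Let us see why the straightforward reading holds.

You may remember that native-looking preparations can differ at these very epitopes because of how they were purified. Antibody columns can retain different glycoforms, changing binding well away from their own footprints. Had one tube come from PGT145 and the other from PGT151, we would need to compare the columns on a shared harvest before blaming storage.

But look at where her tubes came from. She filled both from one pool, after purification was finished. Whatever the column preferred, the two samples inherited it equally, so that preference cannot account for a difference between them. Additional columns and a survey of glycan sites are unnecessary for her question.

She can read the sensorgrams in the ordinary way, subtracting the reference channel and buffer blanks and confirming that the gap exceeds replicate scatter. If it does, the refrigerated protein has lost binding activity during storage, which negative stain can be too coarse to reveal. She should make single-use frozen aliquots and get on with her experiments.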